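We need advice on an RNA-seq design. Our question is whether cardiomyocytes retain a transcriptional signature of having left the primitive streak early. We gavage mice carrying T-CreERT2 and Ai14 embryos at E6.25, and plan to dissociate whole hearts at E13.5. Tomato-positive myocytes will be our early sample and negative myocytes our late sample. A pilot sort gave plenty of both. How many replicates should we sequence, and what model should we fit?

Fix the sample definitions first, because your positive fraction is probably enriched for late cells. Tamoxifen acts for at least a day, and T is weaker when ventricular progenitors leave than hours later, when atrial and outflow progenitors leave. Expect the later tissues to label about three times more completely, probably for that reason. Many early cells will sort as negative.

Using two-hour matings, dose successive litters later, extending through E7 plus 7 hours. In sections, divide labelled by total myocardial area for each chamber and compare within hearts. Regions losing label first derive from the earliest cells.

For sorting early descendants, try Foxa2-CreERT2 induced at E6 plus 21 hours. Expect roughly a tenth of ventricular myocardium to label, with some blank hearts. Confirm atrial exclusion at E12.5 and trim off the outflow tract. Take late descendants from the delayed T dose, and never assign timing to negative cells.

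Start with at least four independent litters per group and fit batch plus cohort. Chamber identity and driver line remain confounded with exit time, so differences alone cannot establish a memory of it.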